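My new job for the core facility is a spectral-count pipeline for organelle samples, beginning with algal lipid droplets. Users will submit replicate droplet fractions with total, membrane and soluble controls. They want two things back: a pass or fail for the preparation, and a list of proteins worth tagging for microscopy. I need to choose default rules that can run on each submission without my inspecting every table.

Most people would gate samples on coat protein enrichment, then filter by ratio. But Lobosphaera incisa's major droplet protein is abundant and unenriched, possibly through contamination in both directions, while its fusion targets droplets in pollen tubes. Those defaults would lose it and fail a usable sample.

I'll pass preparations when other droplet markers are enriched and chloroplast and cytosolic markers depleted, and request repeats when nothing separates. A flat coat protein will set no threshold. Alongside enriched proteins, I'll send the top 10% by length-normalized counts forward as candidates for imaging, highlighting those resembling known coats.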